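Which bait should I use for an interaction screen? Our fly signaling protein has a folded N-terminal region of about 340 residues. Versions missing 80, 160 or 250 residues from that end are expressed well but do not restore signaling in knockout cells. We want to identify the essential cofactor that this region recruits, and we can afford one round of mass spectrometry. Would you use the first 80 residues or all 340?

A protein can be inactive with part of a region removed, yet work with all of it removed, because the remnant can misfold or obstruct the rest. All your constructs carry remnants, so they do not establish that an essential cofactor binds there.

Before paying for the screen, express the remainder alone, starting at several points just beyond 340, and compare signaling with wild-type and null controls. The outcome cannot be predicted from your blots. If signaling reproducibly returns, even partly, rethink the screen. If a stable, apparently folded remainder stays inactive, use all 340 residues.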